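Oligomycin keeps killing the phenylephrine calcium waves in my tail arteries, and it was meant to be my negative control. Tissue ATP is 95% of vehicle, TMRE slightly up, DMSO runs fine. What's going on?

With ATP preserved, my first suspect is reactive oxygen species (ROS). Slightly higher TMRE is what blocking ATP synthase should produce, assuming you aren't using quench mode. The block also keeps the respiratory chain reduced, favouring ROS, which can suppress IP3 receptor-dependent waves.

This may not hold in every artery, so run DMSO and oligomycin with and without the mitochondrial antioxidant MitoTEMPO (10 µM). Measure total ROS too, since a superoxide probe alone can miss the rise. If MitoTEMPO prevents the rise and protects the waves, ROS contribute.

The next possibility is that your waves do need mitochondrial ATP synthesis. Glycolysis and phosphocreatine can maintain total ATP while ADP, phosphate or local ATP changes enough to disturb SERCA or IP3 signalling. Micromolar oligomycin can also inhibit store-operated calcium entry and the sodium pump.

If waves still fail with ROS controlled, test 0.1, 0.3, 1 and 3 µM oligomycin for 30 minutes on separate segments, because it barely washes out. Wave loss that tracks the TMRE rise favours ATP synthase, whereas loss only at higher doses suggests another target and calls for a lower dose. Then block mitochondrial ATP export with bongkrekic acid, around 25 to 50 µM for an hour, with MitoTEMPO present. The same result would support ATP supply, although poor penetration makes a negative inconclusive. Antimycin A at 1 µM is cheaper, but it depolarises mitochondria and raises ROS, and either can stop waves.

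Finish each run with 10 to 20 mM caffeine in calcium-free solution. A reduced transient points to poor store refilling, while a normal one points to IP3 production or receptor activity. Use DMSO as your negative control, and pursue this as a finding.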